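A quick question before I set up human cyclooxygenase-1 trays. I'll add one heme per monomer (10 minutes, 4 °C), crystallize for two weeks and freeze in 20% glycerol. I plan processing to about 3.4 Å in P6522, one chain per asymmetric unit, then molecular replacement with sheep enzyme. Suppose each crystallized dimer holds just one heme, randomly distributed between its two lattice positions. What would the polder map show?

I'm thinking first about what a polder map relies on. It was designed for weak ligand or side-chain density that a flat bulk-solvent model would obscure, and it works by excluding that solvent model around the omitted atoms. It needs reasonable phases and a ligand that sits in a consistent position when present. Sheep COX-1 is over 90% identical to human and should give good phases after refinement, and heme is rigid and anchored by His388, so both conditions should hold.

I then wonder whether P6522 wrongly forces two different subunits to be identical. With one chain per asymmetric unit, a crystallographic twofold generates the dimer. That would hide real information if heme consistently chose one lattice position. But with random placement, the two positions are equivalent on average, so the symmetry is appropriate and a lower space group would just show two half-filled sites. Differences between the bound and empty conformations could blur nearby residues, but erasing the heme would require it to occupy substantially different positions, which its iron coordination and pocket make unlikely.

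My other concern is sensitivity at 3.4 Å. Half an iron contributes about 13 electrons, surrounded by a half-weight porphyrin, so I expect the centre to show better than the edges. The empty sites contain solvent, which also contributes positive density once the solvent model is removed. That can flatter the peak, so I wouldn't read occupancy from its height.

I therefore expect one averaged heme at about half occupancy, repeated identically in both subunits by symmetry. It should appear as a weakened, flattened patch beside His388, strongest at the iron, with patchy ring edges and poorly defined propionates. I would model it near 0.5 occupancy, remembering that occupancy and B-factor trade off at this resolution. The map would not show one full and one empty site, or distinguish one heme per dimer from independent 50% loading.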